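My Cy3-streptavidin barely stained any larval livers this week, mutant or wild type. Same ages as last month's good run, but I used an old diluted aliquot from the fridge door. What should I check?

The aliquot is the likeliest culprit, since dilute conjugate keeps poorly, especially with a fridge door's light and temperature swings. Make a fresh dilution from stock at last month's concentration, and compare old and fresh on a few of this week's wild types.

If only fresh works, wash and restain the rest, which should still be usable. If both fail, image a drop of stock using last month's settings. A dark drop points to the lamp, filters or dye. A bright one suggests sample preparation, so repeat with fresh paraformaldehyde and last month's fixation and permeabilization times. If that fails too, replace the stock.

From now on, store it concentrated in the dark and dilute on the day.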